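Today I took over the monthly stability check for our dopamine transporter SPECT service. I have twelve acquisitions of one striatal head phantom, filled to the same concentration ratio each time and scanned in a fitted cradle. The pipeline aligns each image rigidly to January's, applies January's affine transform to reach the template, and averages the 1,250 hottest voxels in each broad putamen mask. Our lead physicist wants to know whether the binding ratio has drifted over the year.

Every image shows the same phantom and receives the same affine scaling. The rigid step changes no volumes, so the putamen compartments occupy an identical template volume in all twelve months.

I would worry about a constant voxel count if I were comparing people. Human striata grow only as roughly intracranial volume^0.4, which leaves them oversized after a small head is affinely enlarged. The hottest voxels then represent a smaller, brighter fraction, and the count needs multiplying by the native-to-template determinant to the power 0.6. With one object and one determinant, that would merely swap 1,250 for another constant. Head size cannot produce a trend in this series.

I will keep the pipeline as it stands. After checking the alignment and filling records, I will calculate each side's mean over the reference, minus one, and plot it by month against our usual tolerance. If I see a sustained shift, I will look at the uniformity records, energy peaking, reconstruction settings and service dates.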